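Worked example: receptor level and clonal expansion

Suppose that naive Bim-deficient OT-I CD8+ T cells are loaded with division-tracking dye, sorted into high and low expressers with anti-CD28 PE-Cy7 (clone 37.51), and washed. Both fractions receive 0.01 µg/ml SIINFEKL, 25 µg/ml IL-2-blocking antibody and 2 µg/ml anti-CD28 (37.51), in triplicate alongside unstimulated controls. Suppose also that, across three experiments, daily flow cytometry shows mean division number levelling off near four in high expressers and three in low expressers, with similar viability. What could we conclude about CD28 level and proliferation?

The natural interpretation is that naive cells with more CD28 receive more costimulation and complete about one extra division before stopping. The plateau indicates a difference in how many times they divide, while Bim deficiency and similar viability make selective death an unlikely explanation. Blocking IL-2 limits any contribution from unequal autocrine growth signals.

One might wonder about the sorting antibody. Clone 37.51 is an agonist, and the high fraction necessarily carries more of it into culture. Could the stain have caused the extra division? It would have to provide a substantial stimulus beyond what the cells receive anyway.

Here, both fractions are cultured with the same clone at 2 µg/ml, roughly 13 nM, which should occupy much of the available CD28. For comparison, suppose that 10,000 washed cells each carry 10,000 antibody molecules into a 200 µl well. That amounts to roughly 1 pM, about ten thousand times less than the added dose. The prebound antibody also sits on the same epitope that the culture antibody would otherwise occupy, so it mostly substitutes for it. Its head start is brief and occurs without antigen, when CD28 ligation by this clone does little, whereas the added antibody is present throughout activation and engages newly made receptors too. The unstimulated controls should accordingly remain undivided. High expressers will bind more antibody in culture because they have more receptor, which is the very effect being tested.

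The original interpretation therefore stands. Under these conditions, higher CD28 on naive cells predicts a greater division limit, about four rounds against three. With similar recruitment and survival, that corresponds to roughly twice as many descendants per founder. Because the cells were sorted on natural variation, this is an association, and it supports the idea that inherited differences in clonal expansion begin partly with the founder's receptor level.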